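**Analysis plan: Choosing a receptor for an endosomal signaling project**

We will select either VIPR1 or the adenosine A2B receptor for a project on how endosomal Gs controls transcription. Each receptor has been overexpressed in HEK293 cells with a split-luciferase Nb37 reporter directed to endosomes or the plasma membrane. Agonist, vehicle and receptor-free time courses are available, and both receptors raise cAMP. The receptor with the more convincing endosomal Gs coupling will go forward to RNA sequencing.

Selection will rest on the Nb37 response that survives Gq/11 inhibition. Total recruitment could favor the wrong receptor, because most endosomal A2B signal depends on Gq/11, whereas little endosomal VIPR1 signal does. Neither our existing controls nor cAMP production can reveal this contribution.

We will therefore repeat each receptor and compartment with paired cell suspensions. One will receive 1 µM YM-254890 and the other matched 0.1% DMSO for 30 minutes at 37°C. Both treatments will remain through a 5-minute baseline and a 30-minute agonist or vehicle read.

With L₀ defined as each well's mean baseline, we will calculate ΔLum = mean(L/L₀, agonist) − mean(L/L₀, vehicle) within each pretreatment. After examining complete curves, we will integrate the inhibitor-treated endosomal response and choose the receptor for which it most reproducibly exceeds zero.

The DMSO response minus the inhibited response will estimate the Gq/11 contribution, although crosstalk may make it inexact. Before sequencing, we will confirm that the inhibitor removes any response remaining in Gαs/Gαolf double-knockout cells.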